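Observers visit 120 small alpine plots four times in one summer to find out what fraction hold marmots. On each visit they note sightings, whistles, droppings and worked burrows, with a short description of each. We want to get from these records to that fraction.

Small plots admit neighbours' whistles, and old droppings can look fresh, so counting every record inflates occupancy, ψ.

Let z ~ Bernoulli(ψ) indicate presence. Sign s appears with probability p_s when z = 1 and f_s otherwise. Assuming signs are independent given z, each follows y_s ~ Bernoulli(z·p_s + (1−z)·f_s).

Separating p from f needs known occupied plots. Therefore grade each observation: droppings still wet with mucus are unambiguous, while other fresh-looking droppings and whistles are ambiguous. Unambiguous records get f = 0, forcing z = 1. Those plots anchor each p_s, making each f_s estimable.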